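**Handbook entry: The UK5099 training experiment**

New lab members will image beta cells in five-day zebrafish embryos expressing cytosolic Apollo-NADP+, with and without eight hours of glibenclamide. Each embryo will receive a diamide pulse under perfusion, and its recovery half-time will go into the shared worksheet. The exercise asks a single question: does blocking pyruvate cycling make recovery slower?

These traces arise because diamide drives NADP+ up, lowering anisotropy, and the cell then regenerates NADPH during washout. Timing that return misses the effect of final-hour methotrexate in stressed embryos, which shows in the plateau. This exercise concerns only slowing by UK5099, which lengthens half-time with or without stress, so the usual readout is sufficient.

1. Give 20 µM glibenclamide or solvent for eight hours, adding 200 µM UK5099 or vehicle for the last. Stagger 10 to 15 embryos per group to keep exposures equal.
2. Image five minutes of baseline, five of 10 mM diamide and ten of washout. Include an unresponsive sensor variant to expose artefacts.
3. Check resting levels and the depth and speed of the drop, because recoveries should start from comparable challenges.
4. Fit phases separately and take the time to half of each embryo's own recovery, since it may not regain baseline.
5. Compare UK5099 with vehicle at the same stress level, because stress also slows recovery.

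Read a longer half-time as showing that the block slows recovery.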